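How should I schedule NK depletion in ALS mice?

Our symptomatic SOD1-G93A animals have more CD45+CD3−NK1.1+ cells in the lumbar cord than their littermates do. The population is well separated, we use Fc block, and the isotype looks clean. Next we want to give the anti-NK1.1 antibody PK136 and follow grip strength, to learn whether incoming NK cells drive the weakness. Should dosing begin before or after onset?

Find out which cells you would be targeting before choosing a date. At this stage, microglia and CD45-high F4/80+ myeloid cells can themselves be NK1.1-positive. Increased microglial Klrb1c, which encodes NK1.1, points to real expression, and that would pass all your controls. You may have no extra lymphocytes at all.

1. Run a pilot with viability dye, adding CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Set apart microglia (CD45-intermediate CX3CR1+) and CD45-high cells bearing CX3CR1 or F4/80. Don't dump everything CD11b+, because mature NK cells express it.
3. Among the remainder, count CD3−NK1.1+NKp46+CD49b+ cells, listing CD49a+ cells separately.
4. Score NK1.1 in each myeloid population against its own background, and measure Klrb1c after sorting.

If NK accumulation survives this, confirm it with NKp46 in sections, using spleen as a positive control, and dose ahead of it. Even then, PK136 may affect myeloid, NKT or other innate lymphoid cells, so better grip would not by itself implicate NK cells.

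Reports conflict, and some do describe NK infiltration, so let the pilot decide for your colony.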